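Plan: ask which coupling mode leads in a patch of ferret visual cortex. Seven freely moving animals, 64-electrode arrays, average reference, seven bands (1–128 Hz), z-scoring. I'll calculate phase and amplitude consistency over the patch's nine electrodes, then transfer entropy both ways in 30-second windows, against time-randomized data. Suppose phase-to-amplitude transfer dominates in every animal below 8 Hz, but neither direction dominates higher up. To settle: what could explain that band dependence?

Could the choice of nine electrodes be responsible? Another site might behave differently, but the question concerns this patch, and these electrodes cover it. The same nine serve every band, and the pattern recurs in seven animals, so electrode selection does not undermine the comparison.

Timescale is what changes between bands. Below 8 Hz, cycles last over 125 ms, and rhythms tend to be coherent over millimetres. As sites align, they share windows of excitability, which can then even out their amplitudes. Faster activity is more local and comes in brief bursts, where recruitment and synchronization can occur together. Equal transfer there need not mean absent coupling. Filter memory also varies with band, so scaling the lags to each band and comparing with spectrum-matched surrogates would show how much of the asymmetry is physiological.

The working explanation is that, in this patch, slow phase alignment precedes and predicts amplitude consistency by setting shared excitability, while in faster bands the two change together with no consistent leader.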